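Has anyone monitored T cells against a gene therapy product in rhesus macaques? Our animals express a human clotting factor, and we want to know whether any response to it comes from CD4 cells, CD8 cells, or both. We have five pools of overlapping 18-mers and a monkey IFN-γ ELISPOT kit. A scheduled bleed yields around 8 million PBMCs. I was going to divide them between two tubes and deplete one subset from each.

Spots form where individual T cells recognize presented peptide and release IFN-γ. They look alike for both subsets, so the assignment comes entirely from which cells you plate. Your design achieves that by throwing away half of each subset, leaving eight wells per assay.

With human cells, that loss is avoidable. CD8 cells still attached to their selection beads give roughly the counts of CD4-depleted PBMCs, with no presenting cells added, probably because they present peptide to each other. One separation would give you 16 wells per assay.

Bring the PBMCs to 6 million/ml in PBS containing 2% serum. Using anti-CD8 Dynabeads whose antibody recognizes rhesus CD8, add five to ten washed beads per expected CD8 cell and rock at 4°C for 20 minutes. Draw off the free cells on the magnet, clear them a second time, and spin them down as your CD4 fraction. Wash the captured CD8 fraction twice, leaving the beads on.

Take up each fraction in 1 ml of medium per 5 million starting PBMCs, which is 1.6 ml for you, and dispense 100 µl per well. The final concentration of each peptide should be 3.3 µg/ml for CD8 cells and 0.33 µg/ml for CD4 cells. Develop after 24 hours and quote spots per 500,000 starting PBMCs.

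Both the direction and the doses matter. CD4 counts may drop to about a third if those cells are the captured ones, and similarly if they get the CD8 dose. CD8 responses to long peptides can be lost at the CD4 dose.

The human evidence is limited, so validate this in macaques first. In known responders, compare captured CD8 cells against CD4-depleted PBMCs from equal input, and titrate both fractions with matched DMSO. Check that CD8 removal exceeds 95%, and include a CD8 epitope your animals recognize. Agreement on strong responses does not guarantee detection of faint ones.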